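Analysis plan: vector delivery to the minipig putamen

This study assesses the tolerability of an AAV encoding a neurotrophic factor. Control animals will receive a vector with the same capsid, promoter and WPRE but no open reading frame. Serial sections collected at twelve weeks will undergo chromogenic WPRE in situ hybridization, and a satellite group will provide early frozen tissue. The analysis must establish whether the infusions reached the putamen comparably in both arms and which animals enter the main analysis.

Delivery will be judged by anatomical coverage and vector DNA. We predict weaker, punctate staining in controls and cell-filling staining in treated animals, even at equal delivery. RNA lacking an open reading frame is probably retained in the nucleus or degraded faster, so comparing optical density could wrongly identify the controls as underdosed. The difference may persist even with a higher control dose or cell loss in the treated arm.

**Dosing.** Stocks will be matched by droplet digital PCR, because qPCR titers can differ from it roughly twofold. The control dose will not be raised to equalize staining, as any resulting gliosis would compromise the tolerability comparison.

**Detection.** Pilot control sections and uninjected tissue will be used to fix a threshold that distinguishes isolated puncta from background. Punctate and filled patterns will be recorded at high magnification with a nuclear counterstain.

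**Coverage.** On evenly spaced sections, an analyst will outline the putamen and the territory containing labeled cells, however faint. Coverage equals summed labeled territory within the putamen divided by summed putamen area. Positive-pixel area will not be used, because it depends on cell filling.

**Vector DNA.** Genomes per diploid cell will be measured in matched satellite samples collected before any degeneration. Any quantitative claim of equal delivery will rest on these values.

**Inclusion.** Weak puncta throughout the target will be accepted as consistent with successful control delivery. Absent or misplaced labeling will prompt review of the infusion and assay. Density will be compared only within a construct, and will serve neither as a shared exclusion cutoff nor as a normalizer for outcomes.

**Limitations.** The prediction rests on limited rodent evidence and specifies only a direction. The threshold, coverage and DNA procedures are reasoned but unvalidated. We will check the prediction in pigs by reading staining patterns alongside the DNA results.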